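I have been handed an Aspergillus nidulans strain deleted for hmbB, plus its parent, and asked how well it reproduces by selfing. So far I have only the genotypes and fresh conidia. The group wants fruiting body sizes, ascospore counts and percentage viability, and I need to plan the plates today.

Most people would tape the plates after two days, then seal them tighter if fruiting disappointed. With this mutant I would get tiny, nearly barren bodies, as I would on ordinary unsealed plates. I will pour 40–45 mL per 9 cm dish, leave the lids unsealed and look along colony edges for full-sized cleistothecia. I must allow four to six weeks for abundant spores, testing viability at two and four as well because it keeps falling. The oxygen explanation is unproven, so I will keep taped and ordinary-depth comparisons.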